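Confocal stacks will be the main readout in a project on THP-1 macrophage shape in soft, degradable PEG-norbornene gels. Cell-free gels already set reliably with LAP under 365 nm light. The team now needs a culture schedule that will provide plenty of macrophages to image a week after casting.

The final macrophage count is roughly cells loaded × fraction surviving × fraction differentiated. Differentiating on plastic first secures the last factor but can slash survival, since macrophages may not tolerate a radical cure that monocytes do. Differentiation can happen later, while death is permanent. Therefore, encapsulate suspension monocytes, then give the gels 200 nM PMA for 72 hours and wash twice. Results vary among labs, so check both fractions yourself, using live/dead staining on days 1, 3, and 7 and flow cytometry for CD11b and CD68.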